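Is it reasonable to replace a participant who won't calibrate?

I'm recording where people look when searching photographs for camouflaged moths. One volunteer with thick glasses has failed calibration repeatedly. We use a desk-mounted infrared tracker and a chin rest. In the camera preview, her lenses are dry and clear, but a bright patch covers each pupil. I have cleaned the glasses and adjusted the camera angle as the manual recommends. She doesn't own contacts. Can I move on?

Your tracker sits on the desk, so nothing on her face can press against its illuminators. That makes the ordinary explanation, reflection from her glasses, the right one to act on. You can even see the glare in the preview.

I would hesitate if you were using a Vive Pro Eye. There, frames can fold the rubber light-blocking flaps over the infrared sources, sometimes without the wearer noticing, and a cold headset encourages fog. Turning the flaps down and warming the unit generally gets such people calibrated. Your equipment has no such flaps, and you have already seen that her lenses are clear.

You have tried the normal remedies for glare, and contacts are unavailable, so go ahead and replace her under your usual exclusion rule. Record the reason and the adjustments you attempted, and report the exclusion in your methods. Keep accepting other people with glasses, because reflections depend on the particular lenses and how they sit. Validate their gaze against known targets as you would for anyone else.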